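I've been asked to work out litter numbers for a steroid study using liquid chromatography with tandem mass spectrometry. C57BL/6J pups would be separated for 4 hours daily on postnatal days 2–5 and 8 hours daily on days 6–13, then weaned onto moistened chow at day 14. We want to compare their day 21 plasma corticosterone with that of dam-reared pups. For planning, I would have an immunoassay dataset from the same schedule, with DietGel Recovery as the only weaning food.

Most people would start by putting the immunoassay difference into a power calculator, perhaps halving it to be safe. That won't work for me. Gel alone makes these pups underweight and raises their corticosterone, whereas on moistened chow both stay near dam-reared values. Half of a gel effect could still be far more than anything our animals will show, and a mass spectrometer can't recover a rise that isn't in the plasma.

I need an estimate from our own diet. I'll run pilot litters on our chow alongside dam-reared litters, average corticosterone within each litter, and calculate the group difference and the standard deviation (SD) of litter means. For 80% power at two-sided α = 0.05, I need about 16 × (SD/difference)² litters per group. If the difference were half the SD, that would be 64.

I'll write down the food product, formulation, amount, feeding window and chow access, and keep them identical in the main study. My request will cover the chow pilot now, with the remaining litter numbers calculated from its results.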